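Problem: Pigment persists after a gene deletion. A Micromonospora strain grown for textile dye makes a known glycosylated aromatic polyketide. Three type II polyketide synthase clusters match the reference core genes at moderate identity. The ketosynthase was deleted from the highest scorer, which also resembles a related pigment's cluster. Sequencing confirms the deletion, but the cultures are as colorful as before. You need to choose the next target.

Likely cause: Core similarity mainly tracks ancestry, so the producer can trail on every gene and lack the related pigment hit.

Remedy: Locate the pigment's sugar pathway by running tblastn with characterized enzymes against the entire genome. If a weaker candidate contains that pathway and a complete minimal polyketide synthase, provisionally credit it with the entire pigment, backbone included. Keep your original candidate involved only if a missing function or an experiment requires it.

This clue has a mixed record among laboratories and may fail here, so verify the new target by knockout and complementation.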